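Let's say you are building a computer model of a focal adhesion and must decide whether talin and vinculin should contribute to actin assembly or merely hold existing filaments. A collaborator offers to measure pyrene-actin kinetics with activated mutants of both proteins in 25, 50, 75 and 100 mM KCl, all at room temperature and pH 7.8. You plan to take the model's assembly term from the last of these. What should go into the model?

Follow that plan and you will enter zero, and every simulation will inherit the choice. In that cool, alkaline buffer, the pair's nucleation has run out by 75 mM KCl. Put the same proteins in 100 mM at 37 °C and pH 7.0, though, and they strongly stimulate polymerization.

So ask your collaborator for those three settings together, with the pH adjusted at 37 °C. Keep 25 mM KCl at 20 °C and pH 7.8 to show that the proteins work. In each condition, compare the peak rates of actin alone, with either protein and with both. You need the warm baseline because actin itself is quicker there.

Now, a bulk slope is not a nucleation rate. Elongation or fragmentation could contribute, so get TIRF filament counts before writing a nucleation term. Ask for a repeat with profilin too, which leaves only a small part of the stimulation. And remember that recovery isn't established for the force-activated wild-type proteins in a real adhesion.

Don't delete the assembly term on the strength of the salt series. Keep it provisionally, and constrain it with the warm measurements that include profilin.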